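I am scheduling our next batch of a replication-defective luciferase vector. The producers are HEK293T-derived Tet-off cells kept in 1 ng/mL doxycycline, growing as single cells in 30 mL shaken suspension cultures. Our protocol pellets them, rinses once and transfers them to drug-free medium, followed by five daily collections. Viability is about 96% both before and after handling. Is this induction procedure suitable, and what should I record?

Exchange the medium just as your protocol says, including the rinse. Pellet the cells gently at your established speed, remove the supernatant and resuspend them in warm, doxycycline-free medium. Spin once more, then resuspend in fresh drug-free medium at your normal production density and return the flasks to the shaker.

Rinsing becomes a concern when Tet-off 293T producers grow attached to a surface and must remain there for days of collection. In that setting it tends to reduce total output and make batches less consistent, probably by loosening the layer, so draining and refilling is the better default at 1 ng/mL. Your cells already grow in suspension and have no layer to loosen. Their unchanged viability also gives no sign that the spins are hurting them.

At each collection, pellet the cells, save the supernatant and refeed. Record viable cell density, viability, collected volume and infectious titer. Multiply each titer by its volume and add the five products to obtain the batch yield, which is the figure to compare between runs.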